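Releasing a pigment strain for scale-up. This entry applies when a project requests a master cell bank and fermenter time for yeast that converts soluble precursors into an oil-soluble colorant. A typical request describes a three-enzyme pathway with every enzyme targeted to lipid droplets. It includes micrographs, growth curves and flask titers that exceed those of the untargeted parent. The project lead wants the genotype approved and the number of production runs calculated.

Approve the genotype only after comparing it with the best singly anchored strain. Anchored proteins seem to share a limited surface, so a strain can beat its parent yet make far less than a simpler design. Losing half the titer doubles the required culture volume.

1. Order the enzymes by substrate hydrophobicity, because those with oily substrates stand to gain most. If unsure, use ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), corrected for ionization at cytosolic pH. Start with the most negative value. There is no established cutoff.

2. Anchor only the leading enzyme, usually the last, once facing inward and once facing the cytosol. Orientation can change yield substantially. Build the anchors by deleting one arm of a droplet protein's hairpin, and fuse at a tolerated terminus. Preserve the hinge's proline and positive residues, which targeting requires.

3. Add a strain with only the first enzyme anchored, facing the cytosol so that soluble substrate can reach it. With the parent, this makes four strains. Defer the middle enzyme, whose anchoring may hurt. If just one anchor is available, try it on each enzyme separately.

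4. Image the cells and blot gentle lysates after proteinase K treatment, so that failed targeting is not mistaken for a poor enzyme choice. Digestion indicates cytosolic exposure, while protection supports inward orientation.

5. Combine individually beneficial fusions, and culture them beside the submitted strain, the parent and the best single fusion. This comparison decides the release. Evidence is sparse and mixed across laboratories, and some combinations match or slightly exceed a single anchor.

6. Blot each fusion alone and co-anchored. Lower abundance suggests crowding, especially when oleic acid expands the droplets and restores some production.

7. Bank the best reproducible producer. Confirm its titer in a pilot fermentation, since gains depend on host and conditions, then divide the required mass by recovered mass per run.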